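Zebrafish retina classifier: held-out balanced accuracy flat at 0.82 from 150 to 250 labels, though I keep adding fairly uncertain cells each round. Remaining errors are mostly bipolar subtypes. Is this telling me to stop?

It is telling you to stop labeling this way, but 0.82 may not be the ceiling. Most likely, your new labels are not reaching the bipolar subtypes that need them. If you only need major retinal classes, merge the bipolar labels, rescore, and stop if that is good enough. Otherwise, I would check these in order.

1. The difficult subtypes may have too few labels. Count how many of your last 100 went to each one. If "fairly uncertain" means a band around, say, the 75th percentile of entropy, that can do worse than random picking, probably because it skips the hardest cases while also narrowing coverage. Remove doublets separately and take cells from the very top of the ranking. Even that can miss subtypes the model gets confidently wrong, so subcluster the bipolar cells and aim for 15 to 20 labels per subtype, mixing typical cells with the most uncertain ones.

2. The features may not separate them. PCs computed on the whole retina mostly describe differences between major classes. Recompute variable genes and 20 to 30 PCs on bipolar cells alone, then train a second classifier for those cells. This costs no new labels, so try it first if the counts look reasonable.

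3. The labels may be finer than the data support. Relabel about 30 of the confused cells blind, checking for low counts and doublets. If you often disagree with yourself, merge those subtypes or report them as ON or OFF bipolar cells.

4. The test set may be too small to show progress. With ten held-out cells in a subtype, one cell shifts its recall by ten points. Bootstrap the change in score, and enlarge the test set if the interval is wide.

Then run two or three targeted rounds totaling about 50 bipolar labels, watching recall per subtype, because the overall average can hide local gains. If neither those labels nor the new features help beyond the noise, stop. You can still try transferring labels from a published zebrafish bipolar atlas, or annotate whole subclusters, where averaged markers are easier to read, and leave ambiguous cells as unresolved bipolar.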